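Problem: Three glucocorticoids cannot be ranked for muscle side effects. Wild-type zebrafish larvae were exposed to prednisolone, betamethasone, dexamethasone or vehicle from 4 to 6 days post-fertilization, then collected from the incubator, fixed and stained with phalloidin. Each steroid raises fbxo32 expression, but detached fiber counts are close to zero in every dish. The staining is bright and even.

Likely cause: Larvae spend most of their time still, so weakened fibers may never bear enough strain to pull loose. Zero counts therefore cannot establish that a steroid spares muscle.

Remedy: Repeat the exposures and stimulate swimming with heat before fixing.

1. Divide each treatment, including vehicle, into two dishes of equal volume.
2. When dosing ends, hold one at a measured 39 °C for 1 hour and the other at 28.5 °C. Leave the larvae awake, because anesthetic stops them swimming.
3. Record deaths, anesthetize in 0.2 mg/mL tricaine, and fix promptly in 4% paraformaldehyde at 4 °C for at least 18 hours.
4. Stain, code the samples, and count fibers that have recoiled from somite boundaries.

Checks: These settings rest on limited evidence with dexamethasone, so pilot them for the other steroids. Aim for mild damage with dexamethasone and almost none with vehicle. Shorten heating if larvae die or every group tears badly. Confirm that no compound reduces swimming, which could make it look harmless. Since heat also stresses proteins, describe your ranking as susceptibility to detachment under heat challenge.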